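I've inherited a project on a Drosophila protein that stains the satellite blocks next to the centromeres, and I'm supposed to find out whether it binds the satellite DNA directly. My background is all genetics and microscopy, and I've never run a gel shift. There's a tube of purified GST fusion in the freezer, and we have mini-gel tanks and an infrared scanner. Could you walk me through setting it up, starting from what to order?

Order a 40 to 50 base oligo of your satellite with a 5′ IRDye 700 label (check that it suits your scanner), its unlabeled complement, and unlabeled strands for both satellite and scrambled duplexes. If the satellite is unknown, pick candidates by matching your staining to published FISH maps. Also get poly(dI-dC), GST alone and 6% native TBE gels.

Check your protein on SDS-PAGE. Anneal the probe with a slight excess of complement in Tris with 50 mM NaCl, heating to 95 °C and cooling slowly. Unique GC-rich ends keep simple repeats in register.

Set up 20 µL reactions with 2 nM probe and 0 to 1 µM protein in threefold steps, in 10 mM Tris pH 7.5, 50 mM KCl, 1 mM DTT, 5% glycerol, 0.1 mg/mL BSA and 100 ng poly(dI-dC). Add 10 µM zinc for a zinc finger protein. Incubate for 30 minutes at room temperature.

Prerun the gel in cold 0.5× TBE for 30 minutes, run at 100 V for about 45 minutes, and scan. Load with Orange G, because bromophenol blue fluoresces in that channel.

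Direct binding gives a slower band that is absent with GST alone. If it disappears with 100-fold unlabeled satellite but survives scrambled DNA, that supports specificity. If both abolish it, the protein could still be selective, because that much competitor can make up for weak affinity. Before calling it nonspecific, titrate protein against labeled duplex, each strand alone and scrambled controls, and compare Kd values, since it may prefer one strand.

If nothing shifts, omit the poly(dI-dC), which can compete for AT-rich binders, then try fresh protein. If everything sticks in the wells, spin the protein and use less.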